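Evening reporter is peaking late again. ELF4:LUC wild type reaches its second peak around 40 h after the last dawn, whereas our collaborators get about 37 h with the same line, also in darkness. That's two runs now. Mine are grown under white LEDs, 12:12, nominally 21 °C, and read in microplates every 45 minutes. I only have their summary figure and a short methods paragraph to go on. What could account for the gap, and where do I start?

My best bet is a difference in how the two labs prepare their seedlings. Rhythms often run long in darkness, so 40 h is believable for a healthy wild type, and getting it twice suggests a consistent protocol difference.

I'd look first at the medium and plate setup. Sucrose strongly affects rhythms in the dark, and seedling age and sealing can matter too, particularly if they image on petri dishes. On sucrose, a few extra light/dark cycles in the wells can delay evening reporters by roughly an hour each, so if your plates wait before reading, test whether that holds for ELF4. Next comes entrainment, since white LEDs usually give little far-red, and both spectrum and intensity affect the phytochrome and sugar status that plants carry into darkness. Third is temperature, because readers often run several degrees above the room. The clock compensates fairly well, but a step at loading can shift its phase. Last is analysis, as raw, detrended and fitted peaks can differ by an hour or two on a damping trace.

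Start with the data you have. Confirm that their time zero is also the last dawn, then digitise their figure with WebPlotDigitizer and overlay yours, processed the same way. If you're already 3 h late at the first peak and stay there, look at days in the wells, entrainment and timekeeping, including the cabinet timer and reader timestamps. If the gap grows each cycle, it's period, which points towards medium, seedling condition or assay temperature. Meanwhile, leave a temperature logger overnight in the cabinet and then at the plate position.

Ask them for raw traces and the bench protocol, especially sucrose, age, transfer day, seal, lamps and when darkness began. Then run your method beside theirs, with about 24 seedlings per condition. If you can't get details, compare 1% and 3% sucrose in seedlings of the same age, arrayed either just before the final dusk or three days earlier.

Should the gap survive that, swap seed and medium with them. A stable offset between labs needn't hold you up, provided you compare everything with your own wild type, arrayed on the same day and read in the same run.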